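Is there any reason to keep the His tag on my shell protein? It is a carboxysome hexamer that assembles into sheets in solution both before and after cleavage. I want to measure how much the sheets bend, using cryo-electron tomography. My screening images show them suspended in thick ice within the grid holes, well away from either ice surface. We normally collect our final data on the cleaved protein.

Use the cleaved protein as usual. Keeping the tag matters when you measure sheet shape on mica. There, a positively charged tag provides a flexible tether, while untagged protein may need magnesium and heavier loading to stick, and may be flattened by direct contact. Your sheets assemble without the tag and are frozen clear of any surface, so there is no adhesion to pull them flat. Collect your tilt series, trace the suspended sheets in the reconstructions, and measure their curvature from those traces.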